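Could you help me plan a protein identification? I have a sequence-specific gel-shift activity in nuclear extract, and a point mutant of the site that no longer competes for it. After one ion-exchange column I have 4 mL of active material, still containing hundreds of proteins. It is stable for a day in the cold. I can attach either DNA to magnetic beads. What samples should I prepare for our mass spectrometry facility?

Most proteins recovered on DNA beads bind regardless of sequence, and some of the specific factor sticks even to mutant DNA. A single parallel comparison can therefore hide your protein in a long list and put it in the control too. Bind twice, in opposite orders.

Prepare two equally loaded portions of each bead type. Bring your material to gel-shift salt, add titrated poly(dI-dC), starting near 15 µg/mL, and halve it. Give one half mutant beads and the other wild-type beads for an hour in the cold.

**Now transfer each supernatant to fresh beads of the opposite type and incubate again.** Both have shed sticky proteins, but only the one arriving on wild-type beads should remain active. Confirm that by gel shift, because this design has had little testing. Abandon it if mutant beads remove much activity.

Wash the second beads identically and step-elute up to 1 M KCl. Submit the active wild-type eluate and its mutant counterpart. Background will persist, so rank enriched proteins by spectral counts and distinct peptides, then test the leaders alone and in combination.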